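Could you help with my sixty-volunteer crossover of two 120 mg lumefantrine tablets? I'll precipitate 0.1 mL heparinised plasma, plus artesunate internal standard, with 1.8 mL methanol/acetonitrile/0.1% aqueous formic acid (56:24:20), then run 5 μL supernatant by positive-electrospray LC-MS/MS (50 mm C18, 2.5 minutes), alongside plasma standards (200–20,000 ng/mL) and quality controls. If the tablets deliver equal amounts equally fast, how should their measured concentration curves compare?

My first concern is that precipitation leaves phospholipids behind, which could co-elute with greasy lumefantrine in a 2.5-minute run. Artesunate is chemically different and may not correct the resulting suppression. However, the plasma is diluted about nineteenfold, so each injection contains only 0.26 μL of it. That means roughly 0.5 μg of phospholipid, spread over several peaks, alongside 0.05–5 ng of drug. Some suppression is plausible, but plasma standards absorb the average effect, and each volunteer is their own control. A donor who reads 15% low does so with both tablets, leaving the ratio unchanged. To mislead me, suppression would have to track the tablet, which is unlikely with matched meals and randomised order.

Next I wonder whether anything saturates or runs out. The top standard becomes about 1 μg/mL in roughly 75% organic solvent, which should stay dissolved. I would roughly expect peaks of 1,000–3,000 ng/mL after 120 mg with food, comfortably within range. The late tail will fall below 200 ng/mL, and fasting would lose much more of the curve, but both tablets would be affected equally. With a terminal half-life of several days, the washout should last several weeks.

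So I expect the mean curves to be essentially superimposable, peaking at around six to eight hours, with geometric mean ratios for Cmax and AUC near 1.00. Individual pairs will differ because lumefantrine absorption is variable, but the assay should not create a systematic difference between the tablets.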